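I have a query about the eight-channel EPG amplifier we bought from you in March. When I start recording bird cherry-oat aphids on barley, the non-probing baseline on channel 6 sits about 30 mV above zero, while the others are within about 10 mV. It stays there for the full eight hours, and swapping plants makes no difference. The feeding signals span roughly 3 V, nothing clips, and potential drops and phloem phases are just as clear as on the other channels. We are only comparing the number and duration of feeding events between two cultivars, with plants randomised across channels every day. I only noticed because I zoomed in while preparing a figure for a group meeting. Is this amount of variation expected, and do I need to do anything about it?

Yes, a small, steady offset like this is normal, and you don't need to correct it for your experiment. It is about 1% of your signal span, and since it stays with the channel when you swap plants, it is most likely a slight difference in that channel's electronics or electrode.

Feeding events are identified by waveform shape, frequency and relative voltage changes, so a constant 30 mV shift won't alter their number or duration. Your existing recordings are fine to use, and randomising plants daily already guards against any channel effect.

For the figure, you can simply subtract each trace's mean non-probing voltage so that the baselines line up, and mention this in the legend.

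Do get in touch if the offset starts growing substantially, the baseline drifts or becomes noisy, or signals begin clipping at your usual gain. Otherwise, carry on using channel 6 alongside the others.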